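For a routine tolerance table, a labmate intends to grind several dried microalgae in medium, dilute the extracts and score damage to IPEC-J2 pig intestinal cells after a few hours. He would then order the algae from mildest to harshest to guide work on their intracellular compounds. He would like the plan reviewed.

Such scores come from everything in the ground powder, including whatever could have been rinsed away. In IPEC-J2 exposures lasting up to eight hours, washing before grinding increases tolerated Chlorella and Spirulina doses about tenfold to a thousandfold but hardly shifts Haematococcus, so his order could change. The pattern might belong to lots rather than species. He should wash half of each sample twice in isotonic medium, restore the volume, and extract and titrate both halves together. After confirming that gains survive pigment matching and the desired activity remains, he should tabulate both limits.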